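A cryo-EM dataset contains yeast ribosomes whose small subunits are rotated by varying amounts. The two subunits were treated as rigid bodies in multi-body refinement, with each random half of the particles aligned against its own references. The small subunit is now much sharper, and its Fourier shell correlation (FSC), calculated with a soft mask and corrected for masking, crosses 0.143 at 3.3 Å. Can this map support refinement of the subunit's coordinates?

Write the half-map Fourier coefficients as F₁ = S + N₁ and F₂ = S + N₂, where S is common signal and N₁ and N₂ are noise. In each shell,

FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²).

If signal and noise are uncorrelated, the numerator averages to Σ|S|² plus the expected value of Re Σ(N₁N₂*). The curve therefore measures signal only when that second term vanishes.

It need not vanish when one learned deformation model, as in 3D Flex, reconstructs both halves. The model may pass fitted noise into each. If that noise lies mainly in solvent, tight masking removes the evidence, so such maps need their unmasked FSC compared with a conventional control.

Here, however, each half was aligned against its own references. No shared deformation model connects them, so the high-resolution noise term averages to zero. Applying the same mask to both can still add correlation, but the mask correction already addresses that.

The usual reading follows. Accept 3.3 Å as the subunit's overall resolution, refine against its map with attention to local resolution, and validate with a model-map FSC.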